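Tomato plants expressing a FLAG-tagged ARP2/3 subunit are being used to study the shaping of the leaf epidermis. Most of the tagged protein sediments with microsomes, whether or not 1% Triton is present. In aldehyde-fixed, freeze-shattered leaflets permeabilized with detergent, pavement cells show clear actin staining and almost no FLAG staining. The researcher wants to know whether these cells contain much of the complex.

**1. Is the complex necessarily scarce?**

No. Antibodies evidently entered, but aldehyde-fixed cells can lose ARP2/3 to detergent even when microsomes retain it.

**2. What should change?**

Apply the crosslinker MBS, freshly diluted, at 400 µM for 20 minutes before adding aldehydes, then at 200 µM throughout an hour's fixation. Use buffer containing 0.05% Triton and no amines or thiols. Permeabilization with 0.1% Triton can follow. Merely switching to saponin is unproven.

**3. Will this work in tomato?**

Support is limited, so image tagged and untagged leaflets identically, with and without MBS.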